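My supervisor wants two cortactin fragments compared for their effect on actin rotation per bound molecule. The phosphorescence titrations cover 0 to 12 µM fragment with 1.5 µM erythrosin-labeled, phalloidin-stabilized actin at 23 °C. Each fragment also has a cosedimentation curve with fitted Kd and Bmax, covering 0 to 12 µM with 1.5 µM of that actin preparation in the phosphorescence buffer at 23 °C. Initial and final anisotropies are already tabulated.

I first need to know whether the binding curves describe the optical samples. Trouble can arise when apparent constants obtained with concentrated actin are carried over to dilute actin, since they may transfer for one construct and not another. Here both fragments were pelleted at the spectroscopy's 1.5 µM, with matching label, stabilizer, buffer and temperature, over the whole range. Nothing is being extrapolated, so I can use the existing fits without further binding experiments.

First, I will calculate v, the fragments bound per protomer, at each titration point. With Bmax expressed per protomer, I solve v = Bmax × Lfree/(Kd + Lfree) together with Lfree = Ltotal − v × 1.5 µM. This accounts for the fragment that binding removes from solution.

Second, I will convert each pair of initial and final anisotropies, r0 and r∞, into an angular amplitude using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. The sample without cortactin gives θ0.

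Third, I will plot θ against v for each fragment and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Here θsat is the amplitude at saturation, and n estimates how many protomers one molecule affects. I will also fit a straight line and call the effect cooperative only if the curve does clearly better.

Fourth, I will list maximal restriction, θ0 − θsat, and the approximate n separately, with uncertainties. Their product gives the effect per molecule at low occupancy, but by itself would hide whether a fragment acts more strongly or reaches farther.

Finally, I will look for bundling, which could also limit rotation. I will measure turbidity and FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control, remembering that loose bundles may escape FRET. If neither test indicates bundling, I will write up the comparison from the data in hand.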